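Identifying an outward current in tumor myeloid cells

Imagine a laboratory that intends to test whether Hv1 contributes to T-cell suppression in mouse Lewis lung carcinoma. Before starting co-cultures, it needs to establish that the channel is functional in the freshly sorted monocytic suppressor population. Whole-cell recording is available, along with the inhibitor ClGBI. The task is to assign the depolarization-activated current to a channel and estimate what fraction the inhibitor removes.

Most investigators would begin by measuring tail reversal and comparing its pH dependence with the Nernst equation. In this population, that approach is likely to disappoint. Although larger than the granulocytic cells of the same tumor, monocytic cells have about one third of their current density at external pH 7.4. The whole current often fails to reach 100 pA, which appears insufficient for reliable tail analysis.

A brief trial is still worthwhile. Record a few cells with short and 500 ms prepulses, in the presence and absence of ClGBI. Tails are usable if they are clear, sensitive to the drug and reverse at a voltage that follows bath pH. Even granulocytic cells shift only about 40 mV per unit. Poor tails alone are no ground for rejecting a cell, which should instead be examined as follows.

1. Exclude sodium and potassium. Use 75 mM NMDG with 180 mM MES or HEPES, at internal pH 6.2 and external pH 7.4.
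2. Deliver a ramp from −60 to +150 mV, lasting two seconds, once every 10–15 seconds.
3. Estimate leak afresh for each ramp by linear fitting between −60 and −30 mV, and subtract the extrapolated line at all voltages. Take the mean of two or three corrected sweeps near +145 mV. All later amplitude comparisons depend on this step.
4. Pass through baths of pH 6.4, 6.2 and 5.7 and back again. Acidification reversibly reduces the current.
5. Determine thresholds from step families. Activation begins around −15 mV at pH 7.4 and moves positive by roughly 40 mV for each unit the pH falls.
6. Conclude with 200 µM ClGBI during repeated ramps. Fractional block is one minus the ratio of treated to control current, and should be about 0.75. The drug comes last because its washout can exceed 30 sweeps in granulocytic cells.

Neither gating nor inhibition reveals the permeant ion. Assign the current to Hv1 on their combined evidence, and record selectivity as unmeasured.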